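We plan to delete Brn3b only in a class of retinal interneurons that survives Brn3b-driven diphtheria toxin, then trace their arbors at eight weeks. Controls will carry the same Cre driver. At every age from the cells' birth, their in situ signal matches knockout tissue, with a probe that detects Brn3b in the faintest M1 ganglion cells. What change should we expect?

Cre itself can affect neurons, but your controls share it. More interesting is the use of survival to define a negative, since tests that demand a downstream response overlook activity that stops short of it. T cells screened for division, for example, can fail and still kill tumors.

That trap needs some expression for the test to overlook. M1 cells serving the circadian clock have it: they escape the toxin, probably by making too little, yet Brn3b deletion shrinks them further and weakens entrainment. Your probe sees even that low level, and finds nothing in your interneurons at any age.

Expect no change, since there is no detectable product to lose. Trace both genotypes at eight weeks, as planned.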